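The antibody used to measure HIV's Gag protein recognises it whether or not it is inside a particle. A drug that keeps Gag off membranes can therefore increase the reading in culture fluid while particle output plunges, probably because unassembled Gag leaves the cells.

Free DNA on a binding gel is equally silent about its origin. It increases when a ligand releases DNA from a specific protein complex, but also when the ligand prevents indiscriminate aggregation. Each assay adds two contributions together and reports them under one name.

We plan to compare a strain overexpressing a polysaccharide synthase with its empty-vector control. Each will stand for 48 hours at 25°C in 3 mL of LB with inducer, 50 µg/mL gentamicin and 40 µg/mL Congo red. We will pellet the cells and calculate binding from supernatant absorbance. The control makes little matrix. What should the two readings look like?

This calculation also rests on a sum, that of all the ways a substance can leave solution. Match the parts:

| Reading | Intended source | Additional source |
|---|---|---|
| Gag in fluid | Particles | Probably soluble Gag |
| Gain in free DNA | Specific release | Less aggregation |
| Dye lost | Polysaccharide binding | Precipitation by gentamicin |

Both cultures can be expected to lose more dye than they bind, with the control probably the more exaggerated. The synthase's effect could thus be masked or distorted. The analogy cannot give the size of the error, and a gentamicin blank cannot reliably give it either, because cells may shift the amount precipitated.

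The point to learn is that gentamicin can precipitate Congo red, so it belongs in the overnights and in no dye-containing culture or control. Pellet the overnights, resuspend in plain LB, and start both strains at OD600 0.05 with dye and inducer. After incubation, disperse any pellicles, spin for five minutes at 14,000 × g, and read at 490 nm. Subtract each dye-free culture's absorbance, and compare with cell-free dye medium, also made without gentamicin.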